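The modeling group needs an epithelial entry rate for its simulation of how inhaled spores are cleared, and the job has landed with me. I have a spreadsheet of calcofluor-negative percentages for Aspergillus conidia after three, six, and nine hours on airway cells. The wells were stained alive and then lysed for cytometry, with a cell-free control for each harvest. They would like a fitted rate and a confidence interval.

I could fit these numbers precisely and still be describing the wrong process. Conidia sitting outside epithelial cells may take up little calcofluor, so nearly all can score negative before entry has really started. Matching the controls by time does not reproduce coculture, and any correction I derive from them carries the same bias. Evidence on the size of that bias is too limited for me to borrow a conversion factor.

I will request a new series based on location. The conidia should be labeled beforehand, with serum identical throughout. Each harvest gets fixed and treated for 30 minutes with 5 µg/mL fluorescent wheat germ agglutinin to outline the cells. I will inspect complete confocal z-stacks in orthogonal views, separating fully enclosed conidia from attached ones. Three independent experiments should each supply three wells per time, with 100–200 cell-associated conidia scored per well.

My input will be 100 × internal / (internal + surface-bound). I must tell the modelers that washed-away conidia are excluded, so they cannot apply this fraction directly to the inhaled dose.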